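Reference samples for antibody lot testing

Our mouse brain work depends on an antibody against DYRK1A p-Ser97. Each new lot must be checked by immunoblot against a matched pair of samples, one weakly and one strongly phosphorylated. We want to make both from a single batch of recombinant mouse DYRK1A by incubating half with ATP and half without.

Make the pair from the Y319E mutant expressed in E. coli at 6 °C. Ordinary mature kinase has already passed the folding stage at which Ser97 reacts, and it will not refill the site after phosphatase treatment.

1. Check the residue numbering in your isoform and introduce Y319E or Y319D. This mimics an apparent prerequisite, and without it cold-grown kinase gains no p-Ser97. Preserve Tyr321, since acidic changes there aggregate the protein.
2. Induce a cold-shock construct carrying N-terminal GST and C-terminal Twin-Strep with 1 mM IPTG for 24 hours at 6 °C. The cold keeps the starting signal low.
3. Purify on chilled Strep-Tactin and then glutathione resin, so that the reaction stays suspended. No phosphatase is needed.
4. Divide the beads in magnesium-containing kinase buffer, and incubate for two hours at 37 °C with or without 100 µM ATP. This creates the pair.
5. Blot with a trusted antibody lot and for total kinase. Your mouse construct needs its own validation, so require a clear increase at equal loading.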